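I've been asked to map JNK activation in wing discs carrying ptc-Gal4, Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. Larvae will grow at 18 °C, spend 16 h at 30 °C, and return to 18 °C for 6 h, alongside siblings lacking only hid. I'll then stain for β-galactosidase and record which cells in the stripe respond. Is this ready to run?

Warming might itself stress the discs, but the siblings take the same shift and will show any such effect.

What makes me pause is that I'm giving cells a lethal instruction and then expecting them to supply my signal. Badly damaged cells can lose a marker and be scored as unresponsive. With hid alone, a pulse this long does deplete puc-lacZ in dying cells, probably through apoptosis itself, so that only survivors seem to activate JNK. Seeing both groups would take about 6 h of induction and 6 h of recovery.

For that loss to occur, though, cells have to proceed into death, and this stock carries p35. It blocks the effector caspases, and the resulting undead cells keep expressing the reporter. The schedule also leaves ample time for β-galactosidase to appear. I'll run the 16 h pulse and 6 h recovery as written.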